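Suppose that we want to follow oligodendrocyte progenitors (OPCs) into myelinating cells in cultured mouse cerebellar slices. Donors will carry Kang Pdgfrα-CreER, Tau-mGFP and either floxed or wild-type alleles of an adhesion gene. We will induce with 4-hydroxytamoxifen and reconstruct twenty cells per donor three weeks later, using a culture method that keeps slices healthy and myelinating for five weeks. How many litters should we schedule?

Slice deterioration is the natural worry, but the experiment ends well within the life of these cultures.

The schedule does assume that a particular combination of genetic tools will yield distinct, countable cells. A driver determines where recombination can occur, while the reporter's locus affects how easily it occurs and where it shows. Good behavior with one partner is thus no guarantee with another.

In adult mice, Kang is OPC-specific with Rosa26-YFP, but limited evidence shows GFP throughout the CNS with Tau-mGFP, at 7 and 30 days and after as little as one tamoxifen dose. Neurons may be responsible, although that has not been tested. Whether young tissue induced in a dish behaves similarly is unknown. If it does, no donor will supply twenty identifiable cells, and extra litters will only multiply the waste.

Schedule a pilot before any cohorts, and build it around the less efficient Rivers Pdgfrα-CreERT2 line, the preferred tracing partner in adults. Examine slices at day 7 and at the endpoint, including vehicle-treated and Cre-negative cultures, and stain for GFP and PDGFRα. A usable cross should show separate cells, comprising some OPCs and their progeny. Calculate litter numbers from the yield of myelinating cells and the variation between donors. Since Rivers may delete in only half of OPCs, also reserve Kang donors without Tau-mGFP to confirm effects on differentiation by EdU and CC1 staining, with EdU exposure worked out for slices.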